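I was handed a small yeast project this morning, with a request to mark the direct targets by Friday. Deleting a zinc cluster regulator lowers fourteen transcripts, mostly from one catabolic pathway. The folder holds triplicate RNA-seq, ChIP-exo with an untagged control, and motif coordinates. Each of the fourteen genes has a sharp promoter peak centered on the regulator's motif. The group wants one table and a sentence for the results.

Where could a simple overlap mislead me? It goes wrong when a responsive gene is called indirect for lacking a peak, because ChIP can fail at occupied sites. If such a gene had a proximal motif, I would hold it as a candidate until it was tested without crosslinking or antibodies.

But all fourteen have peaks, so none of my calls rests on a negative. Further binding assays have nothing to rescue. I will do the ordinary intersection, tabulate fold change, peak and motif position, and report all fourteen as likely direct.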